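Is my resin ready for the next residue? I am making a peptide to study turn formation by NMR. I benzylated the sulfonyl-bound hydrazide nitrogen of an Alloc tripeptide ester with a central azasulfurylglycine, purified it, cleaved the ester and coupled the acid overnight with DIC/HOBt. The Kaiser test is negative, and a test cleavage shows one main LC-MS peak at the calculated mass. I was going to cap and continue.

Yes, carry on. The known hazard with these fragments applies when the acid is activated while the hydrazide nitrogen next to sulfur still has its hydrogen. In that case, the resin may receive only the first residue of the three and still give a negative Kaiser test. You replaced that hydrogen with benzyl before making the acid, and fragments substituted there couple normally. Your color test has its usual meaning, and the mass confirms that the whole unit is attached. Extra protection would serve no purpose.

Cap with acetic anhydride and rinse. To take off Alloc, give the resin two 2-hour treatments at room temperature with 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in dichloromethane/DMF (3:2). Follow with 0.5% sodium diethyldithiocarbamate washes, since skipping them can spoil elongation. Another small cleavage should show a mass 84 Da lower once Alloc is gone. You can then add the next amino acid under your normal conditions.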